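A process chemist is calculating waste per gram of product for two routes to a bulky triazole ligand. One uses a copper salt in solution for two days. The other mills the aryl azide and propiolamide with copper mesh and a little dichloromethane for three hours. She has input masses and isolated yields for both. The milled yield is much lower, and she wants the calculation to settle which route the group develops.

Most people would insert the existing yields into E = (input mass − product mass) / product mass. However, product mass equals nMY, where n is moles of alkyne, M is the product's molar mass and Y is fractional yield. When waste dominates, E varies roughly as 1/Y, so a severalfold shortfall in yield inflates it severalfold.

Consider where Y comes from. In a simple illustrative model, alkyne disappears at a rate proportional to its amount and to the active copper, c(t). Without side reactions, Y = 1 − exp(−k∫c(t)dt). Bulky partners make k small, but the chemist controls both the active copper and the time.

The mesh's weight does not fix c(t), because the catalyst is Cu(I). Sodium ascorbate can improve activity even on metal, perhaps by releasing Cu(I) from oxides and keeping it reduced. That explanation is unproven, but tripling an early yield is plausible, and further hours build on the gain. This leads to the following procedure.

1. Verify the azide's thermal and impact stability, and remove sodium azide, which gives explosive products with copper or dichloromethane.
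2. Wash mesh with 1 M HCl, water and acetone, then dry it and cut 5 mm squares.
3. Place 0.025 mmol alkyne, 1.5 equivalents of azide, 1.0 equivalent of sodium ascorbate and eight alkyne masses of mesh in a 1.5 mL steel jar with five 3 mm balls.
4. Moisten with 0.23 µL dichloromethane per milligram of solids, including mesh.
5. Mill at 30 Hz, following internal-standard NMR conversion at 3, 6 and 8 h and onward until it flattens. Evidence is sparse, so run an ascorbate-free jar too.
6. Extract with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.
7. Recalculate E from the new isolated mass, counting ascorbate among the inputs.

The resulting comparison applies only at the scale she has checked.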